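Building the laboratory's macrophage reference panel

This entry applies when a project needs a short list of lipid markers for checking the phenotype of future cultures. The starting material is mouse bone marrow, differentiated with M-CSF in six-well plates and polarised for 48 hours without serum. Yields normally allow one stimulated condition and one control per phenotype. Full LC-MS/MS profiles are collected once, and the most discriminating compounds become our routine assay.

1. Choose Staphylococcus aureus-conditioned medium as the stimulus. This decision matters most, because an undetected compound cannot become a marker. The familiar A23187 treatment (2.5 µM, 15 minutes) can yield substantially less COX and 5-, 12- and 15-LOX product in these cells.

2. Reserve a single ready-made batch, since potency can vary. It should be a brain heart infusion culture supernatant, filtered at 0.22 µm to remove bacteria.

3. Match or stratify donors by sex. Female cells may release roughly three to five times more total mediators, which could distort reference ranges.

4. Exchange the medium in each well for 1.5 mL PBS containing 1 mM calcium chloride, which supports calcium-dependent synthesis.

5. Add 15 µL conditioned medium (1% v/v) and incubate for 3 hours at 37 °C. Give each phenotype's vehicle wells 1% uninoculated broth to establish its baseline. Include stimulus without cells to reveal signals from the reagent itself.

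6. Move each supernatant into 3 mL ice-cold methanol containing deuterated standards, which correct for extraction losses. Check viability and measure protein in the remaining cells, because cell loss can mimic low capacity.

7. Keep samples at −20 °C for more than 2 hours to precipitate protein. Centrifuge, acidify, extract on C18 and run the LC-MS/MS.

8. For each class, calculate induction as the stimulated amount per milligram of protein divided by the vehicle amount per milligram of protein. Titrate dose and duration if induction or survival is poor. This local check is essential, as support for the method is thin and varies among laboratories. Its advantage may also partly reflect the longer incubation.

9. Select markers that exceed the blank and consistently separate phenotypes, then validate them in fresh cultures. Do not require 12/15-LOX products for M2 identity, since Alox12 and Alox15 transcripts can remain undetectable after IL-4. Leave out platelet-activating factor, which responds little to either stimulus here.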